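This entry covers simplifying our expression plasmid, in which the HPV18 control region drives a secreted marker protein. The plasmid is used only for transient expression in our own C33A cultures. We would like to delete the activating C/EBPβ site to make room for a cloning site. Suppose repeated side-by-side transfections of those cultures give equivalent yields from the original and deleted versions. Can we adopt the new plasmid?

Yield reflects how the plasmid performs in the cells that carry it. Losing this site costs about fourfold in HeLa and little in C33A, so judging its biological function would require a responsive line too. Here, output in C33A is the whole question.

1. Confirm that the comparisons used our current stocks, because results differ between laboratories.
2. Check that about three independent transfections agree within our yield tolerance, since one could match by chance.
3. Label the plasmid as validated in C33A, so that users know its scope.
4. Adopt the deletion without testing a second line, as only these cells will use it.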